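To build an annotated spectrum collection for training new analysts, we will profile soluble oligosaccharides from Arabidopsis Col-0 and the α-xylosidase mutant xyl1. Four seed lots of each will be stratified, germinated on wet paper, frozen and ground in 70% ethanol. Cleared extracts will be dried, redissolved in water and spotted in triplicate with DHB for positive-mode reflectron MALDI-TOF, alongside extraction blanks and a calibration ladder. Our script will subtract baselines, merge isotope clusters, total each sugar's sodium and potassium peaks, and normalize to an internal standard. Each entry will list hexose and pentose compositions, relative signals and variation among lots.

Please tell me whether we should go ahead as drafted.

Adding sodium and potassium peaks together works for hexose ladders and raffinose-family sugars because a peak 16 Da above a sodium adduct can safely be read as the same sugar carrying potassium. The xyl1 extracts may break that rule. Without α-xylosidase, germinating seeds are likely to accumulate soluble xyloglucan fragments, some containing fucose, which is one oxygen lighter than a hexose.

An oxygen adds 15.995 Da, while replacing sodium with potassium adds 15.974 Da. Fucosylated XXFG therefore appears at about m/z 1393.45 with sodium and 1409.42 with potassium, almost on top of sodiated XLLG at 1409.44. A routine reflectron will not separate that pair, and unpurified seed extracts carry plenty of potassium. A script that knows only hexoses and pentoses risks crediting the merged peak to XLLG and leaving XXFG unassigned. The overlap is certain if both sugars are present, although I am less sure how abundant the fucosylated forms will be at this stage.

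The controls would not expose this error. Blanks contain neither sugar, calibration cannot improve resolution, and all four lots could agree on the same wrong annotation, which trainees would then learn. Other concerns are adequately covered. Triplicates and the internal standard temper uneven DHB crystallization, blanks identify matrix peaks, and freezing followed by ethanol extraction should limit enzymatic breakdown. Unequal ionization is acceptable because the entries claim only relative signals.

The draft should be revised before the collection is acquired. Is there any mutant peak that we can safely call a potassium adduct from its spacing alone? XXXG has no fucose, yet its potassium adduct at m/z 1101.31 would merge with the sodium adduct of an oxygen-bearing derivative at 1101.33. Calculation shows only that this is possible. It took direct work on the tissue to learn that germinating xyl1 seeds can build up such oxidized fragments, sometimes with little unmodified signal remaining. That rests on limited observations, so your extracts need their own check.

Collect the MALDI spectra, but keep both members of every 16 Da pair as separate entries, with the heavier one provisionally unassigned. Settle the labels on pooled extracts of each genotype by accurate-mass LC-MS/MS in negative mode, where deprotonated ions carry neither metal. An ion at 1077.34, one oxygen above XXXG at 1061.34, would support oxidation if its fragments agree. Search the same data for fucosylated and acetylated forms, and total adducts only where both peaks prove to belong to one sugar.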